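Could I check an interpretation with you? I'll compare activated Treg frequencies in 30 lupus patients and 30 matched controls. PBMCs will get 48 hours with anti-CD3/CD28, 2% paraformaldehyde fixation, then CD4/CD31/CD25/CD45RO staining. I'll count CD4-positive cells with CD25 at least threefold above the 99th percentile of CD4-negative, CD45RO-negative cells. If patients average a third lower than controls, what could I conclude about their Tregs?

It's the 48 hours of anti-CD3/CD28 that stops me, because by then most responding conventional CD4 cells express CD25, many very brightly. Could your strict threshold still select Tregs? Conventional cells would have to stay almost entirely below it. Tregs start at roughly 5–10% of CD4 cells, so even a tenth of the others crossing would rival them. CD45RO and CD31 won't separate the two, and your reference population includes naive CD8 cells that also gain CD25, so the threshold itself moves with activation.

Would that cancel between groups? I wouldn't expect so. Lupus T cells often make less IL-2, which sustains CD25, and treatment can blunt activation too. Either could lower the count by a third with Treg numbers unchanged.

You could conclude that patients yield fewer CD25-bright CD4 cells by this gate after stimulation, but not that they have fewer activated Tregs. For that, stain unstimulated cells for CD4, CD25, CD127, FOXP3 and CD45RA, and count the CD45RA-negative, FOXP3-high fraction.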